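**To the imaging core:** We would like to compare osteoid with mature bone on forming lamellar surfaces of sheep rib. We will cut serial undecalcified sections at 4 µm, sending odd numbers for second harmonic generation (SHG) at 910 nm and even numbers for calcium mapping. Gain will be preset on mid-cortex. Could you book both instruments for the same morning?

**Reply:** Parallel bookings mean identifying a thin layer on one slice and measuring it on another. When a boundary shifts between slices, people end up placing it by brightness, which need not reflect how much structure is there.

Here that would probably mislead you. On the modest evidence available, expect deep osteoid, a band roughly 8 µm wide, to outshine mature bone despite having far fewer fibrils. Mineral may be dimming the bone. You could mistake the band for dense bone, and your preset gain could saturate it.

Please book the instruments in sequence and send the same sections through both. We will run SHG first, unstained, with both regions in frame and the gain set on osteoid. Calcium mapping will follow, and we will register the images on osteocyte lacunae before assigning either region.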